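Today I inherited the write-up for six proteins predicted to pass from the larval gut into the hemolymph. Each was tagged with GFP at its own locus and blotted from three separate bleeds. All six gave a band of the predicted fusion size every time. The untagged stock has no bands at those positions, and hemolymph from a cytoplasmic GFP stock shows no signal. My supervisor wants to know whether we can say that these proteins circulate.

I should report that the blots support circulation of all six fusions, and start on the figure.

I did consider ordering a set of similarly tagged, known hemolymph proteins first. That would matter if I had empty lanes to interpret, or a disappointing confirmation rate that someone might blame on the predictions. A real circulating protein can lose its tag, fail to be secreted as a fusion or sit below background, and such a set measures how often this happens. But every one of my candidates appeared. There are no misses to explain, and no estimate of sensitivity would change any of the six calls.

What could mislead me about a positive is antibody background or cell contents spilled during bleeding. The untagged stock addresses the first, the cytoplasmic GFP stock addresses the second, and the bands repeat at the right sizes. I'll show both controls beside the candidates, mark the expected masses and state the number of bleeds. The conclusion will cover these six tagged proteins.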